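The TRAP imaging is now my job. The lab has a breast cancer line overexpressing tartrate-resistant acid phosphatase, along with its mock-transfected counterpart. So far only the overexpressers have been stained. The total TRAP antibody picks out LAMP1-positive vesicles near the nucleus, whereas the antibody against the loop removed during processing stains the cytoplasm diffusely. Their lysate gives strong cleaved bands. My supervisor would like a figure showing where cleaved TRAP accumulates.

I could label those vesicles as cleaved TRAP today, but my only evidence would be that the loop antibody fails to bind there. The loop might be gone, or it might be out of reach. It can adopt open and closed conformations, and a partner could cover it in one compartment. Denatured lysate tells me nothing about its accessibility in fixed vesicles. At worst, every vesicle I labeled would contain precursor.

So the deciding question is whether I get the same picture without cleaved TRAP. I'll run the mock cells on a reducing blot first, looking for precursor with no detectable cleaved bands. A cathepsin K inhibitor is no shortcut, because TRAP cleavage can continue under it.

If the mock cells qualify, I'll stain them beside the overexpressers with both antibodies and LAMP1, keeping preparation and imaging identical. I need at least three independent cultures per line.

For each cell, I'll sum the z-stack, outline the cytoplasm without the nucleus, and calculate each TRAP stain's coefficient of variation as 100 × standard deviation / mean pixel intensity. Higher values mean more punctate staining. I'll also calculate each stain's Pearson's correlation with LAMP1 in three dimensions. Then I'll average by culture and compare the total-versus-loop gap between lines.

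If the mock cells also have total-positive, loop-negative vesicles, that pattern cannot identify the isoform. I'll write that the vesicles contain TRAP lacking an accessible loop epitope, which could be cleaved, masked, or both. The same wording applies if I cannot get a suitable control. If the gap appears only with cleavage, I'll have a provisional assignment to confirm by blotting isolated vesicles.

I shouldn't claim to have demonstrated masking either, since it remains an inference. The mock cells could contain cleaved protein below detection. I'll also check specificity in knockout cells and make sure that both antibodies recognize the endogenous and introduced TRAP.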